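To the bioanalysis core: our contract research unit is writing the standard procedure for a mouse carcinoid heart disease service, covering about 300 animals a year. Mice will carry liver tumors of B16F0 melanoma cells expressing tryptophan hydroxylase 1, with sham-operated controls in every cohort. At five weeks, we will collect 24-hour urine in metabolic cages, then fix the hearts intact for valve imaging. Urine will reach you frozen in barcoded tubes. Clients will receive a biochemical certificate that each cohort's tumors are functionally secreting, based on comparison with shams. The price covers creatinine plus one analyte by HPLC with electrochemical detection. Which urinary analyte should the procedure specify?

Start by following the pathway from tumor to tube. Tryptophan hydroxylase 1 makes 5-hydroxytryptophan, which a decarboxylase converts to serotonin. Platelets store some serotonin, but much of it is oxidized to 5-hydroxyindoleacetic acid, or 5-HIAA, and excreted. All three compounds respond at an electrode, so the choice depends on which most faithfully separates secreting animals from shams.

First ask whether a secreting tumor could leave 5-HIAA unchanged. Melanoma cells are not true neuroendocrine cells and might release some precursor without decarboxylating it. The working assumption has been that whatever the tumor releases ends up as a visible excess of 5-HIAA. Host decarboxylase should take care of any precursor, but the next step is less secure. Mice can conjugate serotonin as well as oxidize it, and whatever is oxidized must show above the 5-HIAA that every sham already makes. A secreting tumor could therefore pass unnoticed.

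A pathway diagram cannot say whether it will. The answer here is empirical: in such mice, 5-HIAA tends to move little, while urinary serotonin, though still a trace constituent, rises severalfold. Why is not established. Support is limited and laboratories do not all agree, so run both analytes on a few of your own tumor and sham urines to see whether the pattern holds.

Specify serotonin itself, reported as log(serotonin/creatinine) against concurrent shams, since 5-HIAA carries a real risk of failing cohorts that are secreting. Make that small comparison once before the procedure is signed off, and confirm that sham serotonin lies above your quantification limit.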